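A control that produces some of the treatment's effect will make the treatment look weaker than it is. Pharmacologists meet this with PIR3.5, an "inactive" relative of the enzyme blocker IPA-3. For unknown reasons, it kills certain leukaemia cells more effectively than the drug. Count those deaths as background, and the drug appears to have no specific action, though the comparison shows nothing of the kind.

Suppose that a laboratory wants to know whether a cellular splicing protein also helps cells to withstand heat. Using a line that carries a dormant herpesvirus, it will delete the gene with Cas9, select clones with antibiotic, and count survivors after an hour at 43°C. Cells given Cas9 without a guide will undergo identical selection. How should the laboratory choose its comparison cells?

Identical handling makes samples comparable, but may also leave both abnormal in the same direction. The guide-free clone, like the inactive compound, is trusted for what it was designed to lack. Should it also lack much of the protein, it might tolerate heat as poorly as the knockout, and a protective role would be missed.

Such clones can indeed contain far less protein than the original line, even with a detectable band on a blot and its essential job still done. How widely this happens is unknown, since the evidence concerns one line. The laboratory should blot several controls beside measured dilutions of original-cell extract, pick those approaching the original level, and include the original cells in the heat test.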